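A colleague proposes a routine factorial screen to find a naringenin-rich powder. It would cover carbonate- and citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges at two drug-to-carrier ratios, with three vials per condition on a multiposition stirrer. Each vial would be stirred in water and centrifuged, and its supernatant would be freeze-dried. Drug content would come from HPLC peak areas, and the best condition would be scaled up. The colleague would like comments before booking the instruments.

The replication and the HPLC assay are sensible, but the preparation shared by every vial needs replacing. With naringenin and these two networks, freeze-drying the aqueous supernatant yields about one tenth of the loading achieved by soaking in ethanol and filtering. The screen would select the best of several weak powders. Chromatography cannot help, because the shortfall is in the product itself, and water's reputation for promoting cyclodextrin binding is no reason to accept it.

I recommend the following revision.

1. Drop the aqueous conditions. The advantage is already known for this drug and these carriers, so there is no need to spend vials confirming it.
2. Make a 10 mg/mL solution of naringenin in absolute ethanol. Put 100 mg of carrier and 20 mL of solution into each vial, keeping three vials per network. This is a working ratio, and any others can be explored around it later.
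3. Cap the vials, cover the stirrer to exclude light, and run it for 48 hours.
4. Collect the solid from each vial on its own filter, and allow 72 hours of drying at 25 °C. The freeze-dryer booking can be released.
5. Extract a 20 mg portion of each product with 10 mL of ethyl acetate, using an hour of sonication followed by overnight stirring.
6. Clarify the extract, evaporate a measured aliquot, and redissolve it in mobile phase. Quantify naringenin against standards with detection at 288 nm, correcting for the aliquot and any dilution.
7. Report 100 × drug mass / carrier mass, taking carrier mass as the weighed portion less its drug. This value counts surface drug too.

The carbonate vials should come out near 20% and the citrate vials near 5%. Since the aim is the richest powder, order materials to scale up the carbonate network by the ethanol procedure.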